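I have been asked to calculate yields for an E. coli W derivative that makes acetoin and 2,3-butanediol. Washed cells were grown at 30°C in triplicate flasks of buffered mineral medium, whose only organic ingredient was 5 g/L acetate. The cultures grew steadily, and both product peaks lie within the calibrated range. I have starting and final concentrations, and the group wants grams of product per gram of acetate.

Before dividing, I need to know whether anything else could have supplied the product's carbon. That becomes a problem when several grams per liter of yeast extract are added to help cells cope with acetate. Such cultures can make almost as much product with the acetate left out. Subtracting that background would expose the poor conversion, but improving it would take a different medium, such as a defined one with aspartate and vitamins.

Here, acetate was the only organic ingredient, and washing removed the spent preculture broth. There is no supplement to take the credit. This strain also grows and makes measurable product unaided, so I have no reason to reformulate.

I will do the ordinary calculation. For each flask, I will add the increases in acetoin and butanediol, since the cells interconvert them, and divide by the fall in acetate concentration. I will report the mean and standard deviation of the three yields, checking my arithmetic against the theoretical maximum of about 0.37 g/g.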